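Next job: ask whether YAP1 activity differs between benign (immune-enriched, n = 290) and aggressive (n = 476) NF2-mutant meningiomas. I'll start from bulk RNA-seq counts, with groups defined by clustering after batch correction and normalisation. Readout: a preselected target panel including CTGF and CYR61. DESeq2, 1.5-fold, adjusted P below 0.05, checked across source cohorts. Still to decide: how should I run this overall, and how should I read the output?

I'll trace a CTGF transcript from the tumour to the fold change. It starts in a cell with active YAP1 and TEAD, but at extraction it is pooled with RNA from everything else. The benign group has more immune cells, which generally express little CTGF or CYR61, so they would mostly dilute the signal. For dilution alone to give 1.5-fold, the tumour's share of RNA would have to fall from, say, 90% to 60%. That is a large average gap, especially as immune cells often contain less RNA than tumour cells. I would expect a smaller shift, and its direction is known: it makes benign tumours look lower.

The transcript could also come from vessels or fibroblasts, or be induced by surgical handling. That could move these two genes, but is much less likely to move a whole target panel consistently across hospitals.

Then it becomes a count, carrying its cohort's library preparation with it. If one cohort supplied most of a group, batch could pass for biology, but agreement within cohorts containing both groups would answer that.

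So I would go ahead, using corrected values only for clustering, ideally with the panel genes left out, and giving DESeq2 raw counts with cohort and group in the design. I would check that CTGF and CYR61 are picked up under their current names, CCN2 and CCN1, apply the planned thresholds, and report a panel score alongside the individual genes, repeating the fit with estimated immune fraction as a sensitivity check. A concordant shift across targets and cohorts supports a difference in YAP1/TEAD transcriptional output. Lower expression in aggressive tumours would be especially convincing because it runs against dilution, while a borderline increase should survive the immune adjustment before I credit it. Either result is relative, so the lower group may still have active YAP1.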